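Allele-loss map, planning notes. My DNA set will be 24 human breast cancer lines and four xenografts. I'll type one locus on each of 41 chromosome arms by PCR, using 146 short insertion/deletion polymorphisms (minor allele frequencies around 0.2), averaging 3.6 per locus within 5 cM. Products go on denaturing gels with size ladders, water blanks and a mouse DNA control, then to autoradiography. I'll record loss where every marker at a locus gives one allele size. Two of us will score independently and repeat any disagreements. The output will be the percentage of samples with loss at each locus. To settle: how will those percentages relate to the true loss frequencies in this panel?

I need to know how often a locus would show single alleles with nothing lost, because there is no matched normal DNA to tell me which markers were originally heterozygous. At a minor allele frequency of 0.2, a biallelic marker is heterozygous 32% of the time and homozygous 68% of the time. With independent markers, all three at a locus are homozygous about 31% of the time, and all four about 21%, so my average is roughly 25%.

That is optimistic, since any linkage disequilibrium will tend to raise it, towards 68% for completely redundant markers. To get below 5%, I would need about eight independent markers of this kind. As it stands, a normal genome would show about ten false losses across 41 loci, and a locus never lost would score in about seven of my 28 samples. That is as large as many real loss frequencies. The background also varies, from about 46% with two markers to 15% with five, so it can create apparent hotspots. Two scorers would simply agree on the same misleading bands.

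Could normal DNA mask losses and offset this? Cell lines lack stroma, and xenograft stroma is mouse, which I have a control for, so I expect little masking.

My percentages will therefore systematically overestimate loss of heterozygosity. If the true frequency is L and the chance of inherited homozygosity at all markers is h, I'll observe about L + (1 − L)h. With h near 0.25, true frequencies of 0%, 20% and 60% will read as roughly 25%, 40% and 70%. I should measure h for each locus in ancestry-matched normal DNAs and estimate L as (observed − h)/(1 − h), accepting that this will be noisy with 28 samples. To call individual losses, I need matched normal DNA or more informative markers, such as three or four microsatellites per locus at about 75% heterozygosity, which would cut the background to roughly 2% or less.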